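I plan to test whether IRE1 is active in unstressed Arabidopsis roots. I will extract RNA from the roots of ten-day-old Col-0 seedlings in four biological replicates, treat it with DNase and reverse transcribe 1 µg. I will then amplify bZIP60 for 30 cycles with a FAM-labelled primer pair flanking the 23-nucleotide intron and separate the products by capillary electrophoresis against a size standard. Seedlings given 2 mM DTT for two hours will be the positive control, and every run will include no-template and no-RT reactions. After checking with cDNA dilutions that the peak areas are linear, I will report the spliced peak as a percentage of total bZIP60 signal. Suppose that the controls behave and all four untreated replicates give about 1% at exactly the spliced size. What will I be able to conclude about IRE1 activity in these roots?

Your controls deal well with several ways of getting a false peak. Clean no-template reactions argue against contamination with spliced amplicon, and DNase with clean no-RT reactions rules out genomic DNA as its source. Denaturing capillary electrophoresis should remove heteroduplexes from consideration, while the DTT sample shows that you can detect real splicing. What remains untested is whether unspliced RNA can give rise to the shorter product in your tubes.

That matters especially for bZIP60. IRE1 recognizes a pair of stem loops and cuts at similar sequences in the two loops, 23 nucleotides apart. Your reverse transcriptase has to copy through that same folded region. If it pauses and the growing cDNA reanneals at the second copy of the repeated sequence, it can omit exactly those 23 nucleotides. The product would have the spliced size and could even have the spliced sequence, so sequencing would not necessarily settle its origin. A similar slip is possible during PCR.

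With roughly 99 unspliced molecules for every apparently spliced one, a rare copying error could account for your whole signal. It would need RNA and reverse transcriptase, so both negative controls would stay clean. It would recur at a similar rate in all four replicates, and once present in the cDNA it would dilute linearly. I cannot say that it happens at 1% under your conditions, and real basal splicing is entirely plausible, but both explanations predict the result you describe.

You will therefore be able to conclude that spliced bZIP60 makes up at most about 1% of the transcript in these roots, as your assay measures it. I am confident that the result alone will not establish that IRE1 is active. To make that claim, add one control: roots from an ire1a ire1b double mutant lacking the RNase activity, grown and processed alongside Col-0. They supply the same folded RNA without the enzyme that cuts it. If the peak disappears or falls clearly, the difference is good evidence of basal IRE1 activity. If it stays near 1%, you should treat it as assay background, with any real activity lying below what you can resolve.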